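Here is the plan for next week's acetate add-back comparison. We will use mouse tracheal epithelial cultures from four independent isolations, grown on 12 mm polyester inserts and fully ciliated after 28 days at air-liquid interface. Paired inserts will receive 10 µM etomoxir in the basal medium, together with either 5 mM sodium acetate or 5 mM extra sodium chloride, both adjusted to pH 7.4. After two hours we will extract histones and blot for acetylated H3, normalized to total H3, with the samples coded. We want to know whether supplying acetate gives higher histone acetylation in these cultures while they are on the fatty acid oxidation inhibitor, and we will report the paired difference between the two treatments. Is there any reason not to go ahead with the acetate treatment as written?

Does anything besides acetate separate the two arms? I would first suspect sodium, osmolarity or pH, but 5 mM sodium chloride matches the added sodium and essentially matches the osmotic load, and both media are adjusted to pH 7.4. The extra chloride is small against what the medium already contains. Pairing within isolations handles differences between preparations, and both arms receive the same etomoxir.

Could acetate alter intracellular pH despite matched media? As a weak acid it can, and histone acetylation responds to pH. However, very little is protonated at pH 7.4, and I would expect these cells to correct a small acid load well within two hours.

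Will it reach the cells and act in time? Basal medium is how these cultures are fed, and acetate passes readily through a porous polyester insert. Its conversion to acetyl-CoA does not require CPT1, the target of etomoxir. Many histone acetyl groups turn over within minutes to hours, so I find both the dose and the interval reasonable.

Might etomoxir tie up the coenzyme A that acetate needs? That concern belongs mainly to concentrations far above 10 µM. Glucose might also sustain acetylation well enough that acetate adds little, but that would be a real answer to your question.

Could the blot mislead me? Total H3 accounts for histone recovery and loading, coding limits bias, and two hours is too short for an appreciable shift in cell composition. Four isolations may leave a small effect unresolved, which limits precision without biasing the comparison.

Do I need an arm without etomoxir? I would if the claim were that acetate reverses a loss caused by the inhibitor. You are asking only whether acetate raises acetylation while the inhibitor is present, and your paired difference measures exactly that.

I would go ahead as written. I am confident that the comparison is sound, and moderately confident that acetylated H3 will be higher with acetate.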